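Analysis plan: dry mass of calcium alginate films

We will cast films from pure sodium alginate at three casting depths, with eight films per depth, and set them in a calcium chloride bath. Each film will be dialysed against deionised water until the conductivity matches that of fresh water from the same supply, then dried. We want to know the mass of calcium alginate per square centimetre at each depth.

The standard approach is to weigh the dried solid, and its weakness is that a balance counts any impurity as product. That matters for crude calcium pellets from sugar kelp extracted in very dilute acid or alkali. They contain less mannuronic acid than fucose, and their weight is likely to exaggerate alginate yield.

Our films, however, are cast from pure alginate and dialysed before drying. There is no fucoidan or other seaweed extract to carry along, and dialysis removes free salt. The bound calcium belongs in the result, since calcium alginate is the quantity requested. Any polymer lost to the bath is correctly left out of the film's mass.

We will dry each film to constant weight, cool it in a desiccator and weigh it promptly. Dividing by its measured area will give milligrams per square centimetre. For each casting depth, we will report the mean, standard deviation and 95% confidence interval across the eight films.

The dry weights will be reported directly as calcium alginate, without sugar analysis.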